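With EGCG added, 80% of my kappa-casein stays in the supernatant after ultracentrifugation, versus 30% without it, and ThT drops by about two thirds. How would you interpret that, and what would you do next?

My best bet is that EGCG is inhibiting fibril formation and holding kappa-casein in smaller assemblies. The pelleted share falls from 70% to 20%, a drop of about 70%, which matches the ThT change well. Soluble needn't mean monomeric, though, because kappa-casein self-associates and EGCG often stabilizes oligomers.

First, check both readouts. EGCG absorbs at 280 nm and reacts strongly in BCA, so quantify input, supernatant and pellet by reducing SDS-PAGE densitometry. It can also quench or displace ThT, so add it to finished fibrils just before reading. An immediate drop indicates interference.

Then look at the unspun reactions and supernatants by negative-stain TEM. Rounded particles with few fibrils would support inhibition, whereas short fibrils in the supernatant would mean they are simply pelleting less well. Follow with SEC, ideally with light scattering, to size the soluble material. DLS is quicker but overweights large particles.

For the next run, try 0, 0.5, 1, 2, 5 and 10 molar equivalents of EGCG in triplicate, with protein-free blanks. Run well past the control's plateau to distinguish delay from lasting inhibition, and add EGCG at the plateau in one set to test for remodeling. Make the stock fresh, since it oxidizes within hours at neutral pH and 37 °C.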